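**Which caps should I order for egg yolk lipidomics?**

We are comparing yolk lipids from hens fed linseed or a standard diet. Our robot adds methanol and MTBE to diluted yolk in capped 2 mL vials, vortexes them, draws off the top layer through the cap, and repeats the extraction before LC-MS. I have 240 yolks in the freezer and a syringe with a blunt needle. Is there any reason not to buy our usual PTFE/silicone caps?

**Best answer**

Your vials get vortexed with MTBE after the needle has gone through the cap. Repeated piercing fractures the thin PTFE facing, so the solvent washes the silicone behind it and extracts polysiloxanes. These can suppress lipid ionization and take up fragmentation scans. Pre-slit caps probably won't help, since their silicone is already exposed.

Order plain PTFE discs with no elastomer backing. Expect polysiloxane peaks to drop roughly a hundredfold or more. Replace the needle too, because a blunt tip occasionally punches out fragments that block the syringe or land in the sample. You want a conical, side-port needle (point style 5).

The discs don't reseal, which is manageable if you add labeled internal standards first, hold waiting vials near 4°C, and process them promptly. Don't rely on them for storage.

The evidence comes from one platform, so take blanks with each cap through every puncture and vortex, then compare the peaks spaced 74.019 Da apart. Also look for leaks and debris, and weigh pierced vials before and after your longest wait.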